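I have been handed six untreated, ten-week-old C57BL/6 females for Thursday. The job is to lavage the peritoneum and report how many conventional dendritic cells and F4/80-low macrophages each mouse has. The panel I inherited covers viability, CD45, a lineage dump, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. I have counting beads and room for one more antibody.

My difficulty will be the F4/80-low MHCII+ cells expressing both CD115 and CD11c. They contain macrophages and apparent dendritic cells, so trusting CD115 would inflate one count at the other's expense. CD64 cannot untangle them and CD206 only partly can. My last antibody should be against RELMα.

I will surface-stain cold to retain CD115, then fix, permeabilize and stain for RELMα alongside a matching fluorescence-minus-one control. After excluding F4/80-high cells and Ly6C+ MHCII− monocytes, I will score CD115-only cells as macrophages and CD11c-only cells as dendritic cells. Mouse by mouse, RELMα+ double positives will join the macrophages and RELMα− ones will join the dendritic cells, unless Ly6C suggests they are maturing monocytes.

I expect signal in the CD115-only cells and essentially none in the CD11c-only cells. If that contrast is weak, I will report totals with the double positives placed on each side in turn.

The evidence behind this is modest, so I will call the dendritic identity inferred. Testing Flt3L dependence would let me check it.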